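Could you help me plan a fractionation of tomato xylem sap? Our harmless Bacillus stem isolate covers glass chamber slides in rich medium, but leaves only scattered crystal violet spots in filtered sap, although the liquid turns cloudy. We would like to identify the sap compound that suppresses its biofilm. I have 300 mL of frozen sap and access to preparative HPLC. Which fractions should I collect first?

Keep most of that sap frozen until you know there is suppression to explain. Inside a stem, your isolate meets cellulose-rich walls. Xylem bacteria can attach poorly to bare glass in sap while coating it readily in broth, so your slides alone could account for the result.

Dissolve dopamine-conjugated carboxymethyl cellulose in water at 20 mg/mL and add 20 µL of 1 M NaOH per mL. Leave this on the glass overnight at 37°C, then rinse three times. The water contact angle should drop to roughly 15°.

Run both media on treated and untreated slides for 24 hours at 28°C from OD600 0.1, recording growth. Give each condition a sterile partner, since the coating itself may stain. After 25 minutes in 1% crystal violet and three washes, measure the stained fraction of ten or more fields, using several independent cultures.

If coating largely closes the gap between media, the case for an inhibitor weakens. If the gap persists, fractionation becomes more reasonable, though this coating has little validation and may simply not suit your Bacillus.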